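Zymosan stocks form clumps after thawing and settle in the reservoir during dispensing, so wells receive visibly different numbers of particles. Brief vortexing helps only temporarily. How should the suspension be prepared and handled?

Zymosan is insoluble and will always settle, so disperse it thoroughly and keep it moving.

1. Vortex the thawed stock, then bath-sonicate for about five minutes, keeping it cool. Check under a microscope, and pass stubborn clumps through a 25 to 27 gauge needle.
2. Dilute enough to add 20 to 50 µL per well, since tiny volumes sample unevenly.
3. Fill the reservoir with small batches and pipette up and down before every column. Avoid multi-dispensing, because particles also settle in tips.
4. Freeze dispersed stock in single-use aliquots at 5 to 10 mg/mL in endotoxin-free PBS.

If wells still differ, dispense from a tube that you vortex every few wells. Counting particles in a haemocytometer helps match doses between preparations.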